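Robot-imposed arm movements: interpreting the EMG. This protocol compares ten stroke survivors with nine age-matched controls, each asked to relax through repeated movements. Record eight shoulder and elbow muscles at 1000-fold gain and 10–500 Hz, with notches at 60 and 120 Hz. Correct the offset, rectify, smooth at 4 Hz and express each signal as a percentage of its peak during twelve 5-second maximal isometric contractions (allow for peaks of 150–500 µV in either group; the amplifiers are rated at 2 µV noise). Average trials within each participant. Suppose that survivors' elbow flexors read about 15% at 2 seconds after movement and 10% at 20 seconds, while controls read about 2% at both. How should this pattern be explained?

A percentage of maximum depends on its denominator. Survivors may produce weak maximal contractions, and rectified noise never averages to zero, so the first question is whether background noise could be masquerading as muscle activity.

With peaks of 150–500 µV, amplifier noise of 2 µV amounts to roughly 0.4–1.3% of maximum. That could account for a fair part of the controls' 2%, but the survivors' 15% corresponds to about 22–75 µV, and their 10% to about 15–50 µV. For noise to produce even the later reading, their maximal signals would have to be around 20 µV, far below the expected range. Pickup from the room and robot is shared by both groups, and the controls' readings limit the total background to roughly 3–10 µV. A steady noise floor also would not fall between 2 and 20 seconds. The survivors' signal is therefore muscle activity.

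Its timing indicates what kind. A brief stretch reflex would end within a fraction of a second of the arm stopping, and 4 Hz smoothing spreads a burst over only a few tenths of a second. Here the flexors are active at 2 seconds and retain two thirds of that level 18 seconds later, so their motor neurons are continuing to fire while the limb is still. This fits the loss of normal descending control after stroke, which leaves motor neurons more responsive to sustained spindle input and may favour self-sustained firing, although surface EMG cannot separate those mechanisms.

The pattern is best explained as real, sustained involuntary elbow flexor activity in the survivors. It is higher just after the imposed movement, subsides slowly and is still substantial at 20 seconds, while the controls remain essentially relaxed throughout.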